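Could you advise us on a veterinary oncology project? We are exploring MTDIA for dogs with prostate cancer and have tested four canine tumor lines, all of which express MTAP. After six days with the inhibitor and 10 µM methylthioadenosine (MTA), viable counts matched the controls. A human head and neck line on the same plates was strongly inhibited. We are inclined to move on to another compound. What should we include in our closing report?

Keep all four lines and treat them for at least 12 days before closing anything. Human prostate cells can look untouched at six days and have nanomolar IC50s by twelve, possibly because they initially make more MTAP. Your positive control cannot tell you how long canine cells need.

Run a wide dose range from about 1 nM at 0, 10 and 20 µM MTA, with matching inhibitor-free cultures. The higher supplement can uncover responses that the lower one misses. Change medium, drug and MTA every 48 hours. On days 4, 8 and 12, count a small aliquot and transfer the rest to larger flasks. Adjust for removed cells, divide by the matching MTA-only count, and take the dose giving 0.5 as the IC50. Repeat erratic readings, and quote each value with its day and MTA level.

This schedule rests on a few human lines, so establish your own by continuing until the IC50s level off. For now, report "unresolved at six days," and drop only lines that remain flat to the end.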